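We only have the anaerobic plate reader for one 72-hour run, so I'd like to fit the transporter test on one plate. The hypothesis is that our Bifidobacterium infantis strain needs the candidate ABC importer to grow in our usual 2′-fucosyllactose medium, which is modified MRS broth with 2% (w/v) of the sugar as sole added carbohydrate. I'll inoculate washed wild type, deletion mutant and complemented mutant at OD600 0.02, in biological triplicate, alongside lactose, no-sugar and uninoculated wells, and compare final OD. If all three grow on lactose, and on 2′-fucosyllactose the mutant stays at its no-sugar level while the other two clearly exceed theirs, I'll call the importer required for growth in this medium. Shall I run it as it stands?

The first thing to consider is what else in the wells could feed the cells. The yeast extract and peptones in modified MRS can support some growth, but each strain's no-sugar wells measure that, and washing limits carryover. Your 2′-fucosyllactose could contain a little lactose, which might matter at 2% sugar. However, that would lift the mutant above its baseline, so it could not create the pattern you require.

Could the sugar preparation inhibit growth instead? It amounts to only about 41 mM, a smaller osmotic load than the same weight of lactose, and growth of the wild type and complemented strain would show that it is tolerated. The deletion could disturb neighboring genes or come with a second mutation, but rescue by restoring the importer ties the defect to it, while growth on lactose excludes a general failure to ferment. A complementation vector might alter growth rate, but its backbone has no plausible way to supply 2′-fucosyllactose uptake, and you only need clear growth above baseline.

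As for the plate, evaporation and settling over 72 hours can distort final OD. Those errors matter for small differences in yield, but would not plausibly pin just the mutant to its no-sugar level in three biological replicates while the other strains clearly grow. A second importer or a late suppressor would let the mutant grow, in which case your rule would correctly withhold the claim.

Finally, you are claiming a requirement for growth in this medium, which is what the comparison measures over your 72 hours, so you don't need a direct transport assay. Yes, run it as it stands.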